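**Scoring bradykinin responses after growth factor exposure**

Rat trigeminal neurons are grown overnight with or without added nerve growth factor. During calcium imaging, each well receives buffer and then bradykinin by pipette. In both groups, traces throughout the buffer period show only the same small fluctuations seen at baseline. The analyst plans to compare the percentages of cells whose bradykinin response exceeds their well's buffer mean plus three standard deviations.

The planned analysis is appropriate. A buffer-derived threshold becomes misleading when pretreatment causes cells to respond to the addition itself, because those signals inflate it and mask agonist responders. It then needs a cap at a fixed noise boundary. Here, buffer produces only baseline fluctuations in both groups, so the control measures noise as intended and a cap would add little. Calculate mean + 3 SD from each well's buffer amplitudes, count the neurons whose bradykinin amplitude lies above it, and compare the resulting percentages across independent cultures.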